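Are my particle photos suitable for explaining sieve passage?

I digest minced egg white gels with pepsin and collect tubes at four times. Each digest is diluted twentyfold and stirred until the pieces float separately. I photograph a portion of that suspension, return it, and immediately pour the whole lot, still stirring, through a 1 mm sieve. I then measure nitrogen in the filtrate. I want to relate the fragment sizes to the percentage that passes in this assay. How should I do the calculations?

Best answer: Yes, your photographs suit this assay, and the standard analysis will do.

Dispersed images cause trouble when the camera and the sieve receive different things. A sticky mince, such as whey gel set at pH 3, can stay in clumps during gentle digestion. If those clumps are sieved intact but separated for photography, the pictures overpredict passage, and you need images of the undisturbed digest. You, however, separate the pieces before both measurements and sieve the very suspension you photographed. The sizes in your pictures are the sizes arriving at the mesh.

Here is how to proceed.

1. Calibrate each image against a scale at the level of the particles. Sample while stirring so that large pieces are fairly represented.
2. Threshold the image, separate outlines that touch by chance, and check a few against the original photograph.
3. Convert each area into an equivalent diameter with d = 2√(area/π).
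4. Add up the areas of fragments with diameters above 1 mm and divide by the total particle area. Report the area-weighted median too, since a simple average is dominated by tiny specks.
5. Keep the stirring time and any sieve rinse identical across samples. Weigh the filtrate and its aliquots promptly, as evaporation can push apparent passage above 100%.
6. Scale the aliquot nitrogen up to the whole filtrate, and subtract an enzyme blank treated the same way. Passage is 100 × blank-corrected filtrate nitrogen / initial gel nitrogen.
7. Plot passage against the oversized area share at each time, with replicates shown. Record digest pH and free amino groups to help interpret changes.

Expect an inverse trend with some scatter, because dissolved protein passes unseen and long, thin fragments can slip through end first. In your methods, describe the result as passage of the diluted, stirred digest.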